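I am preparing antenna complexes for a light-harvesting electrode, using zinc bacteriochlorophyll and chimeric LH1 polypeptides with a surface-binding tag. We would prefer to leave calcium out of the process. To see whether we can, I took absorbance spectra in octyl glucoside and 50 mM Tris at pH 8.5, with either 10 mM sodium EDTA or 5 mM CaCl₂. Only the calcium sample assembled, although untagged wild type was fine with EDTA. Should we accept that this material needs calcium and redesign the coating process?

Hold off on the redesign, because your two samples differ in ionic strength as well as calcium. At this pH, EDTA carries about three negative charges, so 10 mM with its counterions contributes roughly 0.06 M. That alone can push a marginal chimera's calcium-free assembly out of sight. The informative test is near 0.02 M in total.

1. Audit each solution with I = ½Σcz², taking c as the molar concentration of each ion and z as its charge. Your EDTA sample comes to about 0.075 M, against 0.03 M for the calcium sample.

2. Prepare 100 mL of buffer from 435 mg Tris base and 221 mg Tris hydrochloride in calcium-free water. It starts near 0.015 M, so add neither salt nor titrant. If you need a chelator, keep it dilute. For example, 0.1 mM EDTA adds under 0.001 M.

3. Use the α and β designed to go together, since a wild-type β may fail with an engineered α. Introduce the pigment at 0.9% octyl glucoside, then scan at 0.75% and about 0.64% to find where the B820-type subunit forms best.

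4. Separate the mixture into an unsupplemented portion, one with 5 mM CaCl₂ and one with 15 mM NaCl. The last two have equal ionic strength. Refrigerate them at 4 °C.

5. Quantify subunit and LH1 relative to unbound pigment. Note the wavelengths independently, as an unmoved peak does not mean an unchanged yield.

6. Work upward in salt until you cover your coating conditions. The guide values have slim support and may differ with zinc pigment.

Judge each buffer with the tagged chimera itself. Wild type can assemble even in conventional phosphate, which is about 0.12 M and would move you further from a fair test.

Should LH1 form without calcium, record the fold difference and ionic strength, then decide whether the yield is enough for coating. Should none form, record it as undetected under those conditions.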